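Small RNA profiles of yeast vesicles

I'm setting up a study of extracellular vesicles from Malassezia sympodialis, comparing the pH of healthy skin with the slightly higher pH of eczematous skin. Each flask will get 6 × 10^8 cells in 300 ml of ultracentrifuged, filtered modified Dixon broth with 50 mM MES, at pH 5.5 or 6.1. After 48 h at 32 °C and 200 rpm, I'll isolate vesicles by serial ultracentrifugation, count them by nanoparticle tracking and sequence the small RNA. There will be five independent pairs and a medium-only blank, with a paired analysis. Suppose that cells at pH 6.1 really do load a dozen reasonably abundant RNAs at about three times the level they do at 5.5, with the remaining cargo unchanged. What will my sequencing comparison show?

You should see those dozen RNAs enriched at pH 6.1 by about threefold, a log2 change near 1.6, against a largely unchanged background. For reasonably abundant RNAs, five independent pairs should usually detect an effect that large after correction for multiple testing.

The comparison depends on the cultures staying at different pH values, so it is fair to ask whether 48 hours of metabolism could bring them together. MES has a pKa near 6.1. At 50 mM, about 10 mM is in the basic form at pH 5.5 and about 25 mM at pH 6.1. Closing the gap would require one culture to produce roughly 15 mM more net acid or base than the other, or both to produce enough to exhaust the buffer. Malassezia is a fairly slow-growing, non-fermenting yeast, and these aerated cultures start at only 2 × 10^6 cells per ml. They also share their medium and inoculum size, so any drift should be similar in both. Even 10 mM of net base would take them to roughly 5.9 and 6.5, ignoring the broth's own buffering, which leaves the difference almost intact. Drift is unlikely to erase your contrast.

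The expected result therefore holds. With median-ratio or trimmed-mean normalisation, the unchanged majority will centre on a log2 change of zero, and the dozen will stand out near 1.6. Simple reads per million would compress this somewhat: if the dozen made up 10% of reads at pH 5.5, they would appear 2.5-fold higher and everything else about 17% lower. The blank identifies sequences contributed by the broth, while particle counts tell you separately about vesicle yield. Expect most or all of the twelve to be called significantly increased at pH 6.1, with the same direction of change across the pairs.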